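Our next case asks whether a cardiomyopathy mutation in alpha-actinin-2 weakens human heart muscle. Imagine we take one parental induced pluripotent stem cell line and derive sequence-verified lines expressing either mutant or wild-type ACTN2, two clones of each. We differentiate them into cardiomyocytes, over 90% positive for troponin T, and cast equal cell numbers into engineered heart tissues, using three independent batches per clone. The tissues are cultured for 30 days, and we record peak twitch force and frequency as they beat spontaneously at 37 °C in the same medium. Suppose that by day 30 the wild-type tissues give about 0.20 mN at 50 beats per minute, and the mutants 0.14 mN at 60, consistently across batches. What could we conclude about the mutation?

The first thing I would weigh is that your tissues beat at different rates, because twitch force depends on frequency. However, 50 versus 60 beats per minute is only 0.83 versus 1 Hz. Engineered human heart tissues generally have a fairly shallow force–frequency relationship over that range, and at 37 °C they should have time to relax between beats. I would roughly expect a change of a few percent, in either direction. Explaining your 30% deficit would take an implausibly steep negative relationship. Pacing both at a common rate just above their spontaneous rates would refine the number, but should leave the gap.

A clonal quirk or poor differentiation could also reduce force. Here, though, you have a shared parental background, two clones per genotype, high cardiomyocyte purity, equal starting cell numbers and agreement across batches, so that is an unlikely explanation.

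You can reasonably conclude that the mutation weakens contraction in this engineered human heart muscle, lowering peak twitch force by about 30% at day 30, alongside a modestly faster spontaneous rhythm. That supports a contribution to the cardiomyopathy. Whether the weakness comes from poorer sarcomere function, impaired assembly or less muscle developing during culture is the next question.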